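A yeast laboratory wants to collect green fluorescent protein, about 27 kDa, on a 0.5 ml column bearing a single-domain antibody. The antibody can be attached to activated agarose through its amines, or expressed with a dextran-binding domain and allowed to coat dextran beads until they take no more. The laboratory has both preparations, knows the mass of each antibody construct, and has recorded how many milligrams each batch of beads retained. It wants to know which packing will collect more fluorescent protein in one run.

The usual approach is to pick the fusion because its binding sites face outward, but this compares single antibodies and ignores how many the column contains.

Every captured protein occupies a working antibody, so begin by counting antibodies. If the beads retain m mg per settled ml of a construct weighing L kDa, their density is D = 1,000m/L nmol/ml. L must include the anchor and linker. Each antibody has one site, and a fraction e of those sites work. The column therefore captures 0.5 × D × e nmol, or 0.5 × D × e × 27 ÷ 1,000 mg.

Volume and target mass are the same for both packings, so choose the larger D × e. Orientation can raise e, but a bulky anchor may saturate the beads at a low D. If half the amine-coupled antibodies work, even a flawless fusion loses once its density falls below half of theirs.

Efficiencies borrowed from streptavidin may not apply here. Overload each packing for 30 minutes, subtract flow-through and washes from input, and check the eluate.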